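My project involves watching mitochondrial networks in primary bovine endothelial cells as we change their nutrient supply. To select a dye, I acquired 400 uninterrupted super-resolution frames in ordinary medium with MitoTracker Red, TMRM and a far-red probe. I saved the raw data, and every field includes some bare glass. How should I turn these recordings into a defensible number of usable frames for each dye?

Base that number on fluorescence inside mitochondria. Sustained exposure can drive dye into the endoplasmic reticulum (ER), where it continues emitting. Averaging over a cell then exaggerates the usable period, sometimes shows an early gain, and can put your candidates in the wrong order.

1. Work from images with a consistent intensity scale.
2. Generate a new automatic mitochondrial mask for each frame, using the same rule throughout. This matters most, as a fixed cutoff drops fading pixels and conceals loss.
3. Collect unfiltered means from the mask (M), cell (C), cytoplasm outside a slightly expanded mask (O) and bare glass (B).
4. Display M − B and C − B together as percentages of their initial values. Quote the frame where the mitochondrial line crosses 80%, plus its last value.
5. Follow (O − B)/(M − B) as an indicator of misplaced dye.
6. Note separately when mitochondrial full width at half maximum reaches 125% of baseline, because bright mitochondria may already be damaged.

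Neither the mask nor the ratio is formally validated, so try somewhat stricter and looser thresholds. If masks start tracing ER, stop the curve there.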